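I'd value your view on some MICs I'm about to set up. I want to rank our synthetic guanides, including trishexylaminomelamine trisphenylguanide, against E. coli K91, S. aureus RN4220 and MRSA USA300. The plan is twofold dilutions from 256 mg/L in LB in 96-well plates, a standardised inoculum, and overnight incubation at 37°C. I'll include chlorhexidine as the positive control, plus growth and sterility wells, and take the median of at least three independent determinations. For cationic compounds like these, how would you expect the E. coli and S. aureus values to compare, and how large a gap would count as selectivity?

Cationic guanides bind anionic cell surfaces and disrupt the cytoplasmic membrane, and in E. coli they must cross the outer membrane first. Might LB skew that comparison? Its salt and divalent cation content differ from Mueller–Hinton's, which could shift values by a dilution or so, but all three strains share the medium and chlorhexidine gives you a benchmark. It's fine for this ranking.

I'd expect both S. aureus strains to have lower MICs than E. coli, roughly two- to eightfold, with MRSA close to RN4220 because methicillin resistance doesn't protect the membrane. A twofold gap is ordinary assay scatter. I'd call a reproducible fourfold gap modest selectivity, and eightfold or more convincing.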